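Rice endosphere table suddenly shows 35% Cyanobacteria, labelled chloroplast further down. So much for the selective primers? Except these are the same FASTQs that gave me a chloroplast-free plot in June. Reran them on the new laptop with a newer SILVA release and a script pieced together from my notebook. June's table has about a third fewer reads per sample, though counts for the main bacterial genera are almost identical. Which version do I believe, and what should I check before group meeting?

Both are probably right, with June's table filtered to remove chloroplasts and the new one unfiltered. Losing a third of the reads while bacterial counts stay the same matches that 35% very well. SILVA nests chloroplasts within Cyanobacteria, so these are most likely rice plastid reads that your primers let through all along.

Before the meeting, I'd check these in order:

1. Remove order Chloroplast and family Mitochondria from the new table, then compare per-sample totals with June's. A close match essentially settles it. Keep any true cyanobacteria.
2. Look for the filter in June's script or command history. If your new script already has one, check its rank and spelling against the new taxonomy, since older SILVA releases listed Chloroplast as a class and a filter at the wrong rank can silently miss it.
3. If June had no explicit filter, trace the top chloroplast sequences through its intermediate files. They may have been discarded as unclassified or by length. Failing that, rerun with the old SILVA release.

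Present the filtered table with proportions recalculated, and report that about 35% of reads were plastid. June's biological conclusions should stand, provided each sample retains enough bacterial reads, but that plot wasn't evidence of primer selectivity.

If your primers rely on a 3' mismatch to chloroplast, a proofreading polymerase may have trimmed it off. For future libraries, use non-proofreading Taq or a phosphorothioate bond between that primer's last two bases. The effect varies with primer and mix, so check with a small sequencing pilot.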